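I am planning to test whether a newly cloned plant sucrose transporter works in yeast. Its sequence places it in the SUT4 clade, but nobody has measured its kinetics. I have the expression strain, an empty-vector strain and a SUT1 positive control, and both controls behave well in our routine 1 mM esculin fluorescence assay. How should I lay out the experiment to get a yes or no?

Build the plate around substrate concentration. SUT4 proteins tend to have low affinity, and at 1 mM a working one may import too little esculin to show above background at all, even while SUT1 glows.

Run your candidate and the empty vector side by side at 1, 2, 4 and 8 mM, checking for undissolved esculin. Use 25 mM citrate at pH 5 and avoid high calcium. After an hour of shaking at 30 °C, wash twice and record fluorescence per OD600, exciting at 367 nm and detecting at 454 nm. Keep a concentration that separates the strains reproducibly. The likeliest choice is 8 mM, but experience varies between laboratories, so let your series decide.

At that concentration, repeat the uptake with 20 mM sucrose, glucose or sorbitol in separate wells. Your answer is yes if uptake exceeds background and sucrose suppresses it distinctly more than the other two. Inhibition need not be complete.

A flat series leaves the question open. The protein might reject esculin or miss the plasma membrane, so test radiolabelled sucrose next.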